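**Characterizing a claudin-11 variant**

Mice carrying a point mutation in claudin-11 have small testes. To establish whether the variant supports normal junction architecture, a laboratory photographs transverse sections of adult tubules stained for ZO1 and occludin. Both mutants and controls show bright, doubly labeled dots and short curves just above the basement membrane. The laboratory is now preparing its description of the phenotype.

The dots and short curves in the controls are the telling detail. A healthy network already looks discontinuous when cut across, so a fragmented one need look no different. These photographs locate the proteins but leave even gross architecture undetermined.

Continuity must be judged face-on, in whole mounts. Separate fresh tubules, clear interstitial cells with a brief collagenase digestion, and fix at 4°C for 5 hours in PBS containing 1% paraformaldehyde and 2 mM CaCl₂. After permeabilizing and blocking, label ZO1, adding WT1 to identify Sertoli nuclei. Record confocal stacks and build maximum-intensity projections of the nearer junctional layer. Including the distant wall can create false connections.

An intact network outlines adjoining cells, whereas a disrupted one leaves detached stretches of signal. Trust the comparison only if controls from the same batch are connected, and cover several regions per animal to allow for stage differences.

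Evidence for this approach is qualitative and limited to severe disruption. Check membrane contacts by electron microscopy, and inspect small testes for germ cell loss, which may itself change the pattern.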